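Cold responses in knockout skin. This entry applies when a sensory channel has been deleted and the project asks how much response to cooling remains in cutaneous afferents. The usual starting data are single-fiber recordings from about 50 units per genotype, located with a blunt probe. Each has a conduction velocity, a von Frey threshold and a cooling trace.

Run two searches in every genotype. Fifty probed units can miss a class as common as 6% (3/n), mechanosensitive or not. Missing strong responders understates residual sensitivity and can erase genotype differences.

1. Use a fast-flowing 33–35°C bath throughout, because cooler baselines may mask fibers with warm thresholds.
2. Cool every probed unit. Only this sample gives percent responders, since it was chosen without regard to cold.
3. Separately, screen filaments carrying C-fiber activity and one to five mechanical fields by passing 1 cm³ of ice just above the corium. This exposes rare, brisk responders. Avoid contact, which excites mechanoreceptors.
4. Ring each hit, verify one unit, rewarm and cool to about 7°C over 60 seconds, so responses are comparable. Probe it to distinguish nociceptors from pure thermoreceptors.
5. Record positives over all filaments tested. Allow at least 100 per knockout, as hits may run to only a few percent.
6. Plot spike count, peak rate and threshold by search, because ice selects strong firing.
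7. Before claiming depletion, match search effort and check with a blocker, since small counts are weak evidence.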